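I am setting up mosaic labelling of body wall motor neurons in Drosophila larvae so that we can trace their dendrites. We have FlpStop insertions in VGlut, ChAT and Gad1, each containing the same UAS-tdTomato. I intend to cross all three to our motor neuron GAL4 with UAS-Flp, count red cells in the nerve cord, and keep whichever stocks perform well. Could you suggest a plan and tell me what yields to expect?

A red cell requires both an inverted cassette and a locus that lets the reporter be expressed. Having its own UAS does not guarantee the second condition. An insertion can be completely dark in cells that keep the surrounding gene off, so your three identical cassettes should not be expected to behave alike.

1. Write down a prediction for each allele. These motor neurons are glutamatergic, so VGlut is your best candidate, and a working pairing typically labels roughly 70 to 95 percent of cells. Expect few or no red motor neurons from ChAT and Gad1, which specify other transmitters.
2. Include a separate UAS-GFP to show all the driver's cells. In each nerve cord, divide double-positive cells by GFP-positive cells. This gives a lower bound on inversion.
3. Obtain nSyb-GAL4 now, and cross the ChAT and Gad1 alleles to it with UAS-Flp alongside the main crosses. Add VGlut if it turns out dark. A sound allele should label its own reproducible subset of neurons rather than the whole cord.
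4. Test your motor neuron driver and Flp with an allele known to label those cells. VGlut can fill this role once you have seen it work.
5. Read the crosses together. When both controls are red but the motor neuron pairing is dark, record zero and keep the stock, because the failure belongs to that locus in those cells. An allele that is also dark with nSyb-GAL4 points to the stock or cross. Failure of the known allele points to the driver, Flp or staining.

The dark predictions extend an observation on two loci in one adult cell type, and silencing is only the proposed cause. Your crosses will check whether they hold in larvae. To learn whether dark cells have inverted, sort them and run orientation-specific PCR.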